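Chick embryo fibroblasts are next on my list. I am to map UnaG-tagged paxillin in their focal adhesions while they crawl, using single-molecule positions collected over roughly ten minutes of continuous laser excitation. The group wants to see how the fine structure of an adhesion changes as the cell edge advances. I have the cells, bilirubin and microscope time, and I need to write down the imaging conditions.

A quick run in aerated medium would give me less precise maps than necessary, and I might mistake a cell stalled by light for one with stable adhesions. Prolonged exposure at 300 W/cm² does halt unprotected Cos7 cells.

Oxygen helps destroy UnaG's bound bilirubin under light. Scavenging it lengthens the isolated protein's flashes around fivefold, while fresh bilirubin keeps them coming. I can't assume the same factor inside living fibroblasts.

My medium will be high-glucose DMEM without phenol red, plus HEPES (75 mM, pH 8), glucose (2% w/v), glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (300–1000 nM). I'll excite at 488 nm, near 300 W/cm², and try less bilirubin if spots pile up.

Cos7 cells survive for hours after this treatment, but that says little about chick cells crawling normally. I'll follow crawling, shape and viability after ten minutes of light, and in unexposed dishes with this medium and with ordinary medium. Unless the mixture itself impairs them, I'll use the enzymes and bilirubin together.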